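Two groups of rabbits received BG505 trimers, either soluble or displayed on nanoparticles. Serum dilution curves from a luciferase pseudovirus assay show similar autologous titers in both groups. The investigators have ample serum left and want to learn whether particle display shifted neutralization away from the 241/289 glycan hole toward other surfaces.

As a rough model, write the titer as H + V + C + O, representing hole, C3/V4, C3/465 and other antibodies. A mutation subtracts whichever contributions it disrupts.

The 289 knock-in, P291S, can subtract both H and V. Equating its effect with H therefore credits C3/V4 activity to the hole. The size of V is poorly documented and must be checked in these sera.

Several unknowns require several measurements. For each mutant below, and P291S, calculate R = 100 × mutant ID50 / parent ID50. Treat R below 50% as loss if replicates are tight and a broadly neutralizing control remains steady.

S241N subtracts H while sparing V. Loss there, with C3/V4 mutants tolerated, thus supports the hole, although footprints must exclude fusion-peptide antibodies within O.

Changes at 357–360 or 396 subtract both V and C, establishing only a C3-region response. Further loss on deleting glycan 339 or 392, with S241N tolerated, points to guinea pig-type V. Further loss against T465N, with S241N and P291S tolerated, points to C, though whether T465N spares V is unknown.

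It follows that the groups should be compared by each rabbit's full pattern, leaving isolated P291S losses unassigned.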